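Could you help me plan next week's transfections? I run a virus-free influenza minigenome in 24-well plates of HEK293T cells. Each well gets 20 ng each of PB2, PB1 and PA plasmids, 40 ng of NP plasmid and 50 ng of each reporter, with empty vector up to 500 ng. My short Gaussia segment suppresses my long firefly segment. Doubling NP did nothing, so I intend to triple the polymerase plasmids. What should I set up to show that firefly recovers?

Triple NP as well. It may be sufficient now and become inadequate with more polymerase. Tripling only polymerase could reduce both signals, with firefly suffering most.

Set up these mixes in triplicate, keeping 500 ng total.

| Mix | Each polymerase plasmid | NP |
|---|---|---|
| Baseline | 20 ng | 40 ng |
| Extra NP | 20 ng | 120 ng |
| Extra polymerase | 60 ng | 40 ng |
| Both | 60 ng | 120 ng |

Test each with firefly (F), Gaussia (G) and both reporters. Divide each raw signal by its baseline equivalent. Your evidence for recovery is higher raw firefly in the cotransfected wells.

Report balance separately as R = (F together / G together) / (F alone / G alone). It may increase merely because F alone drops, and it is unreliable near background.

Keep dim polymerase-only wells if replicates agree and baseline wells worked. Ideally, include a polymerase-independent control, which Gaussia is not.

These expectations come from limited evidence, so repeat the pilot before predicting the size of any gain.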